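The first few reaches with a strange computer cursor all miss on the same side. The person is still learning the device. Mix those trials with the later, steady ones, and you underestimate how strongly people correct each error.

Biochemists meet this when a kinase binds a tiny share of some protein complex. It may strip a subunit from many of those it touches, but collect every complex and the untouched majority swamps the loss. Either way, a mixture hides the behaviour you wanted.

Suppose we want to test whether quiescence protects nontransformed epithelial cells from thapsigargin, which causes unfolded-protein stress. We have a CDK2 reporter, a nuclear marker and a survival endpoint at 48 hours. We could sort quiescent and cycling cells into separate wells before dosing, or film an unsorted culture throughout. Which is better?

The sorted wells look pure, but they span a period of change, as the reaching session does. Stress makes many of these cycling cells quiescent, and those survive better. They conceal the vulnerable cells just as untouched complexes conceal altered ones, so protection looks weak.

Film the culture, because sorting beforehand cannot separate what diverges afterward. Read CDK2 every 12 minutes and compare three classes of lineage: already quiescent, converting and persistently cycling. Conversion takes time, so check the result using only deaths after most cells have converted. Then run p21 knockouts, which lack spontaneous quiescence, beside wild type. If quiescence protects, their survival should fall further from its vehicle baseline.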